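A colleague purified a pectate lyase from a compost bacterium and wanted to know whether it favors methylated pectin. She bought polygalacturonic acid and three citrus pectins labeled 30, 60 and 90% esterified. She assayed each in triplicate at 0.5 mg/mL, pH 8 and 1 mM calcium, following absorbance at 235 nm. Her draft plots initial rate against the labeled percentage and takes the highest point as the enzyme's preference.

The plot cannot yet support that conclusion. Commercial pectins also differ in chain length, which can predict lyase activity better than methylation does. A fragmented product may win simply by being short.

She should measure each product's number-average molecular weight (Mn) by size-exclusion chromatography against pullulan. Labels can be wrong, so she also needs the degree of methylation (DM), calculated as moles of methanol released by saponification per 100 moles of galacturonic acid.

With four products, she can only compare those of similar size, since triplicates add no substrates. With about fifteen, she could regress rate on standardized DM, its square, and standardized Mn, galacturonic acid content and acetylation. She should check that DM and Mn are not strongly correlated, then refit without each pectin in turn.

Her single concentration also matters. Methylation often shifts Km far more than Vmax, so a preference can vanish or reverse as substrate rises. She should fit Michaelis–Menten curves over 0.01–2 mg/mL for three similarly long pectins near 0, 55 and 80% DM, claiming a preference only if Km and Vmax/Km support the size-controlled comparison.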